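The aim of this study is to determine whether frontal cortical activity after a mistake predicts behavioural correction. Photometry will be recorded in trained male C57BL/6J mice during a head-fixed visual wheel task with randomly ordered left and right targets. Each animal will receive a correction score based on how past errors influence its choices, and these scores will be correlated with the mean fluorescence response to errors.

Scores will be estimated separately by engagement. Engaged mice tend to switch after errors, but all-trial fits show repetition, probably reflecting disengaged side bias. A correlation with pooled scores could therefore concern engagement rather than correction.

States will be inferred with a GLM-HMM, a hidden Markov mixture of logistic choice models, using stimulus and bias inputs and repeated initialisation. Held-out sessions will select among one to four states. Psychometric steepness will define engagement, with a posterior criterion of 0.8 and sensitivity checks nearby.

Choice will be regressed on bias, contrast and seven lags of signed wins and errors, both overall and by state. Current and past trials will be sorted by state at their original lags, and both sets of weights will be reported.

As classification could introduce switching, the full procedure will also be applied to simulated state-switching animals lacking history effects.

The primary correlation will relate engaged lag-one error weights, with their uncertainty, to fluorescence on engaged errors. We will describe those weights as corrective switching only if they are more negative than the simulated weights.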